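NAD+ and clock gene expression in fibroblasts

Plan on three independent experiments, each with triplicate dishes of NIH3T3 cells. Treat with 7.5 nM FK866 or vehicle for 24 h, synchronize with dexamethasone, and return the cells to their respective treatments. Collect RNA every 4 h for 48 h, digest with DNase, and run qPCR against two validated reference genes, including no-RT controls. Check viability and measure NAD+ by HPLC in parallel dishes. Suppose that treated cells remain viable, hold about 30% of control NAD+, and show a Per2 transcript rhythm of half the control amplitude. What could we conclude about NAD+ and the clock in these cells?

The first thing to weigh is whether FK866 could act through something other than NAD+. It inhibits NAMPT at low nanomolar concentrations, so 7.5 nM is about what the intended target requires. An unrelated target would need similarly high affinity, which is unlikely, and your 70% fall in NAD+ shows the expected action directly.

Timing also looks reasonable. NAD+ turns over with a half-life of roughly several hours, so 24 h allows substantial depletion, and returning the cells to drug prevents recovery. If the pool starts at roughly 300 to 500 µM, about 100 to 150 µM remains. That is in the range where SIRT1 and PARP1 can lose activity while energy metabolism continues, consistent with your viable cells.

Dish RNA does average many oscillators, so half the amplitude could reflect weaker individual rhythms or poorer synchrony. That limits the mechanistic interpretation, but either is a real effect on the population rhythm.

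You could conclude that NAMPT-dependent NAD+ supply is needed for a full-amplitude Per2 rhythm in dexamethasone-synchronized NIH3T3 cells, with oscillation persisting at 30% of normal NAD+. Two cycles sampled every 4 h can resolve that halving, though not small period changes. Rescue with nicotinamide riboside or NMN would strengthen the case, while identifying the responsible enzyme would take further work.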